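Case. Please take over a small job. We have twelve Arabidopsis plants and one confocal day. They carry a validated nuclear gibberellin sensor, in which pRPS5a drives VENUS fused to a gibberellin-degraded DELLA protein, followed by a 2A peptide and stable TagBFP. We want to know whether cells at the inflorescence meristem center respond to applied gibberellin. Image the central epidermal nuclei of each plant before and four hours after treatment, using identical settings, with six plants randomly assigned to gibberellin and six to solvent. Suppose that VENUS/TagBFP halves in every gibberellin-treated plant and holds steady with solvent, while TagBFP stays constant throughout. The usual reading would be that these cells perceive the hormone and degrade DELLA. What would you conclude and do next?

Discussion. A degradation sensor can be read this way when the fall in fluorescence reflects loss of the fusion protein, and not a change in its production or in the imaging. The meristem center could differ from other tissues in either respect, so those are worth testing against your result.

If gibberellin turned down pRPS5a, a short-lived VENUS fusion could fade while the stable TagBFP lingered, so constant blue signal does not strictly exclude reduced synthesis. However, that would require a rapid, large effect on a housekeeping promoter, in a sensor already validated to report gibberellin. It is a much poorer explanation than the known response of DELLA proteins to this hormone. Bleaching, handling and time of day should affect the randomized solvent plants equally, and their ratio holds steady. Growth or a change in focus should alter TagBFP too, and epidermal nuclei present little difficulty with depth. Acidification can dim VENUS, but there is no reason to expect such a large, lasting change in nuclear pH.

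Could the center merely be echoing perception elsewhere? As I understand this pathway, gibberellin binds its GID1 receptor, which then binds DELLA directly and marks it for destruction. You are measuring a large nuclear fusion in the very cells of interest, so local perception is the natural explanation, whichever route the hormone took to reach them. Nor is sample size a concern, since all six treated plants respond and none of the six controls does.

I would conclude, with high confidence, that the central epidermal cells perceive applied gibberellin and degrade the DELLA reporter. That statement concerns their ability to respond, which is what you asked, and makes no claim about their normal hormone level or later growth.

Use the confocal day exactly as planned. Average the nuclear ratios within each plant, calculate its after-to-before change, and compare the six treated values with the six solvent values. If they look as you describe, plot all twelve with representative images and write up the result, with no further experiment needed.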